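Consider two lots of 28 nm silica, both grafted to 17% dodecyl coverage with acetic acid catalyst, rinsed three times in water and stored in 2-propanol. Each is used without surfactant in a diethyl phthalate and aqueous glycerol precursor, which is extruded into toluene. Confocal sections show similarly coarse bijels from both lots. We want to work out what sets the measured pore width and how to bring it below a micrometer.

Pore width records how far the liquids separated before particles jammed their interface. It therefore depends on the particle surface.

That surface has a grafted fraction f, leaving 1 − f of the original silanols. If a fraction α of those is ionized, charge is roughly proportional to α(1 − f). Fixing f thus leaves charge undetermined.

In turn, α depends on the last aqueous pH, whose influence survives transfer into alcohol. Three rinses leave both lots near pH 3, so both have small α. Dried-film contact angles barely register this variable.

The direction of its effect cannot be deduced, because the mechanism is unsettled. An electrostatic barrier argument favors small α, yet in practice the more ionized particles give pores about a tenth as wide.

It follows that we must set α while the particles are in water. After rinsing, add 0.1 M NaOH to a measured pH of 7–8, starting at 7 for this coverage and staying well below 10, where silica dissolves. Then exchange twice into 2-propanol. Since f and pH interact, verify the choice by casting neighboring pairs and measuring pores from core to rim.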